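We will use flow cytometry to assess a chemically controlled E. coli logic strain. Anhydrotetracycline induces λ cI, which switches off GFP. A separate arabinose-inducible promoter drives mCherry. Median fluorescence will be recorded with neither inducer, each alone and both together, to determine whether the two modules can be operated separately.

First, label each sample by expected cI, which is high with anhydrotetracycline, when GFP is off. Burden predicts more mCherry there, but cI can depress circuits it was never designed to regulate, so we provisionally predict less. At fixed arabinose, we will divide background-corrected mCherry with GFP on by that with GFP off. Ratios above one suggest suppression, below one suggest burden, and near one remain ambiguous. If the anhydrotetracycline dependence disappears in a version lacking the inverter, the inverter is implicated. The supporting evidence is limited and comes from light-controlled circuits, making this control essential.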